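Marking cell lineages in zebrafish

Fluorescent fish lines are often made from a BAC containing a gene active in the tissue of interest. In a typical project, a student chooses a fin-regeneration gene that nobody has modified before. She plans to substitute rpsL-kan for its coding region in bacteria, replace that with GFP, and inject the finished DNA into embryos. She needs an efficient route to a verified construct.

She should make two intermediates in parallel, with the cassette facing each way. The second comes from swapping the cassette-binding portions of the two targeting primers.

One design seems sufficient because the cassette drives itself and never reaches the fish. Yet bacteria must carry the intermediate, and one orientation may give nothing stable. Human transthyretin calls for a cassette opposing the gene, but a single locus sets no rule for zebrafish.

After junction PCR, retransformation and regrowth, she keeps whichever version has the correct digest and remains streptomycin-sensitive. GFP then goes in following the gene.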